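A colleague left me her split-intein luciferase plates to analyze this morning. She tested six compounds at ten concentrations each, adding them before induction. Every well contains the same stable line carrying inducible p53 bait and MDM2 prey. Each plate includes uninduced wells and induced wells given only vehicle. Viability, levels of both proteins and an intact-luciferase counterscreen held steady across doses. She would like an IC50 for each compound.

The light in these wells arises when bait and prey meet, allowing the intein halves to splice luciferase together. Chance encounters contribute too, depending on how much of each protein is present.

That would complicate things if I were ranking many different pairs with widely varying expression. There, background can rise less than proportionally with the product of the tag-only signals, so division overcorrects and a line fitted to non-interacting pairs is needed. Here, though, every well holds the same pair at the same levels. There are no expression differences to correct, and her plate controls already set the scale.

I'll use the ordinary normalization on each plate: percent signal = 100 × (S − U)/(V − U), where S is the treated well, U is the uninduced mean and V is the induced vehicle mean. Then I'll fit a four-parameter logistic curve against log concentration for each compound. After checking replicate agreement and plateaus, I'll send her the IC50 values with confidence intervals, giving only a bound where the doses miss the midpoint.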